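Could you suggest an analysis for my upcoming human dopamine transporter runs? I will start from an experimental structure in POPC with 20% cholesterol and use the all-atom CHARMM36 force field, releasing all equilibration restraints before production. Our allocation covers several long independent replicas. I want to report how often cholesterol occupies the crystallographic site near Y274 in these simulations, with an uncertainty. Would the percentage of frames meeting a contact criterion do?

Occupancy data arise as cholesterol molecules enter and leave a site, making each saved frame either filled or empty. The filled fraction averages over whatever conformations the protein visits.

That average needs special handling when monoamine transporters are coarse-grained with Martini 2.2 and the ElNeDyn elastic network. In those simulations, the tyrosine you mention swings from the core into the membrane, and binding changes considerably. People modeling the core-facing state hold it inward and report results both ways.

Your runs represent every atom and use neither Martini beads nor that network. If the swing is a coarse-graining artifact, its source is absent. If it is a real motion, your simulation should be free to sample it. Either way, you have no reason to restrain the residue.

So yes, use your percentage. Fix the contact criterion in advance, discard equilibration, and calculate the filled fraction for each replica. Report the mean and its standard error across replicas, along with the criterion and the membrane composition.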